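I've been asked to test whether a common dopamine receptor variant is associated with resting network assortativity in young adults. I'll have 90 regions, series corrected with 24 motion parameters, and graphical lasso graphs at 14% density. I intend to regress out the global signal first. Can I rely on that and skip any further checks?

Yes, I can count on it to weaken the motion correlations that global metrics show in this setup at around 5–25% density. I'll regress each region on the brain-wide mean and fit the residuals, since merely adding that mean as a node changes nothing about those correlations.

I still need to check, because weaker dependence doesn't mean zero dependence or a truer graph. If carriers move more, movement could imitate a gene effect. I'll correlate assortativity with mean framewise displacement and report that alongside the genotype effect, both with and without regression.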